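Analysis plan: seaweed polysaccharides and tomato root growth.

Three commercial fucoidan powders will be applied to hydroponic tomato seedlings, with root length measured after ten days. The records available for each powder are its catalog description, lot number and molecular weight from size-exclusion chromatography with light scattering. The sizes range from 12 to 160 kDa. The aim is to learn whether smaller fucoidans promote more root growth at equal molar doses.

Composition will determine which lots enter the experiment. A product without detectable fucoidan can still yield a believable molecular weight, so plotting growth against size could compare unrelated substances.

Each powder will be tested before any purification, ideally beside a verified fucoidan. A 10 mg portion will be hydrolyzed in 2 M trifluoroacetic acid for two hours at 120 °C, dried, redissolved and filtered. Fucose, glucose, mannitol and uronic acids will be quantified against standards by anion-exchange chromatography with pulsed amperometric detection. Amounts will be expressed per gram of powder, and an unhydrolyzed portion will reveal free sugars.

Sulfate will be assessed by infrared absorption at 1210–1260 cm⁻¹ and by combustion analysis. General carbohydrate bands will not count as confirmation. Sulfates per sugar will be estimated as 2.25 × (%S/%C), assuming six-carbon residues with all sulfur bound as sulfate.

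Because validated cutoffs are lacking, acceptance will require fucose as a major component and agreement among the tests. Lots lacking fucose or sulfate will be replaced, and those dominated by other components will be reported as mixtures. Only confirmed lots will receive molar doses.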